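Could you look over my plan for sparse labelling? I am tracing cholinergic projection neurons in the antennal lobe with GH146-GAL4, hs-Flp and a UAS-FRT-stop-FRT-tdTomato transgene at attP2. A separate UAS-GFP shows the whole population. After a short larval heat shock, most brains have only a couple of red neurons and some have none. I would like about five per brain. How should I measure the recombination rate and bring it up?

Your red counts are a reasonable guide, and I would start by lengthening the heat shock.

I would be more careful if the reporter sat inside an endogenous gene that these neurons keep off. FlpStop insertions in Gad1 or VGlut, for example, can give no signal in cholinergic cells even with GAL4 and Flp present, possibly because the reporter is silenced along with its host. Yours is at attP2, a well-characterised permissive landing site, so you have no need for a survey of host-gene expression or an extra pan-neuronal cross.

1. Split larvae of the same age among your current heat shock, two longer ones and an unheated control, which will reveal leaky Flp activity.
2. Dissect adults at the same age, and keep staining and imaging settings fixed.
3. In each brain, divide the number of red and green cells by the number of green cells. Include brains with no red cells, since rare recombination produces some by chance.
4. Choose the duration that comes closest to five separable neurons per brain.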